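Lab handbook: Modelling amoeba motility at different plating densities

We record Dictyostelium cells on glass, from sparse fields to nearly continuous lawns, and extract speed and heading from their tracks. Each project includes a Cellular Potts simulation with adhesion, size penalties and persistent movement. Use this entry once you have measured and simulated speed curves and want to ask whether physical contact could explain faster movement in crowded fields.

1. Inspect crowded runs with one colour per amoeba. Simulated cells can break apart and cross their neighbours, creating false speed that neither tracks nor replicates expose.
2. Plot the fraction of labels with multiple connected components against density. Account for periodic edges, since a wrapped cell is still whole.
3. Always rerun the full series with a connectivity constraint as the sole change. This step matters most, because an apparent speed-up can become a slowdown.
4. Recheck single-cell motility and recalibrate as needed, because the constraint blocks moves.
5. Repeat over plausible propulsion and contact energies, because no safe range has been established.
6. Reject any speed-up that vanishes with fragmentation. For one that survives, remove model terms in turn to locate its cause.
7. Compare persistence with the recordings, since speed rising alone is suspicious. After equilibration, sample unit headings e about every 50 Monte Carlo steps to limit jitter. Fit ⟨e(t)·e(t+τ)⟩ to φ·exp(−τ/τp) for τ > 0, inspect the fit, and plot τp against density.
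8. Test soluble signalling experimentally, because a successful contact model cannot exclude it.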